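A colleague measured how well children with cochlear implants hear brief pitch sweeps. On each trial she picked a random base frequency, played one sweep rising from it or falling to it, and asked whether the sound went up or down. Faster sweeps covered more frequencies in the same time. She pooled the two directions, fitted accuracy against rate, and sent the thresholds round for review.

These thresholds could mistake response bias for poor sensitivity. Listeners tend to call high sounds "up", even with a randomized base. Her fastest falls start highest, so their accuracy may drop with rate, which pooling hides. She should plot each direction's accuracy against base frequency and rate, looking for opposite slopes against base or worsening steep falls. For retesting, she should play a reference, then its copy and its reversal in random order, and ask which differed. With all three covering one frequency range, height has little influence.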